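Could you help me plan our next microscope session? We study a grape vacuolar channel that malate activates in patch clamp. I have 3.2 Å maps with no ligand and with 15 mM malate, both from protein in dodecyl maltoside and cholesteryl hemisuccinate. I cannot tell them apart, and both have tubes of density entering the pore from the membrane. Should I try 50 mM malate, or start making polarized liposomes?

First make a new preparation that never meets cholesteryl hemisuccinate (CHS), even during solubilization. Its sterol can sit in the pore's lateral openings while its succinate takes the arginines meant for malate, apparently trapping lipid plugs. Your two maps may therefore show the same additive-bound channel. More malate is an unreliable fix, since CHS concentrates in the micelle around the protein.

Keep everything else fixed, and freeze the new batch with zero and 15 mM malate. You need both to distinguish what malate does from what losing CHS does.

Classify old and new particles equally thoroughly in C1, with a mask covering the pore and its lateral openings. Compare lipid occupancy, malate density and side chains, because the backbone may hardly move and unplugged particles may be a minority.

This competition is inferred from overlapping sites in one channel, so treat it as a possibility you are testing. For now, write that you detected no malate-dependent change in the presence of CHS. Start the liposomes if leaving it out makes no difference.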